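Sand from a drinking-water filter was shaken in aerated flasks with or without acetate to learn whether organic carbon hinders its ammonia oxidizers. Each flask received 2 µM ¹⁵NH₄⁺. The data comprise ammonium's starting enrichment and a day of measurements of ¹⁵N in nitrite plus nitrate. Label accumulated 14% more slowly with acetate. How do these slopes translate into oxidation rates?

Measure ammonium's ¹⁵N fraction, F, throughout each incubation, and divide each slope by that flask's time-averaged F.

To see why, let ammonia be oxidized at a steady rate R. Labeled product P then forms as dP/dt = R × F(t). Integrating over a duration T gives ΔP = R × mean F × T, so:

R = ΔP / (mean F × T).

Dividing by the starting fraction, F₀, instead returns R × mean F/F₀. That equals R only if F holds steady, but microbes on the sand keep releasing unlabeled ammonium while consuming tracer. For exponential decline at rate k:

Mean F/F₀ = (1 − exp(−kT)) / (kT).

Suppose F ends at 70% of F₀ in controls and 50% with acetate. The factors are 0.84 and 0.72, so identical oxidation looks 14% slower with acetate. Both curves remain nearly straight, and every replicate shares its treatment's error.

The existing slopes therefore give only apparent rates. Repeat the incubation with F tracked before concluding that acetate hinders oxidation.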